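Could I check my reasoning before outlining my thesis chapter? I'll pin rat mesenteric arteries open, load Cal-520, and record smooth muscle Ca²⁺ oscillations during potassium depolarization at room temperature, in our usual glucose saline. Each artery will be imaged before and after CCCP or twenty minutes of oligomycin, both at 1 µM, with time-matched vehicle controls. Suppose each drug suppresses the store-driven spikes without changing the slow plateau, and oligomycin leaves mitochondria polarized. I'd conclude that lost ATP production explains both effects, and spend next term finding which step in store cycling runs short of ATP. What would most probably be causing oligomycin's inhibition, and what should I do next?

The proposed conclusion requires oligomycin to lower cytosolic ATP enough to stop store cycling, yet ATP is never measured. Vehicle controls cover rundown and bleaching, and an unchanged plateau argues against reduced voltage-gated entry. Preserved polarization shows that oligomycin is not acting as an uncoupler, but says little about ATP supply.

Vascular smooth muscle has considerable glycolytic capacity, glucose is present, and room temperature lowers demand. ATP could therefore be well maintained for twenty minutes. A shortage severe enough to stall the store pump should also impair calcium clearance, making an unchanged plateau somewhat surprising. Local depletion remains possible, but is not the default explanation.

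The drugs may instead reach the same result separately. CCCP removes the driving force for mitochondrial calcium uptake, which can let local calcium inhibit IP3 receptors. Oligomycin blocks proton return through ATP synthase, tending to raise membrane potential and increase reactive oxygen production. Both IP3 receptors and SERCA are sensitive to oxidation, and mitochondria that look merely polarized could actually be hyperpolarized. Oligomycin can also inhibit store-operated entry, although sustained voltage-gated influx should make that route less important for refilling here.

The leading expectation is thus oxidant-mediated inhibition of store release. That specific mechanism is tentative, with mixed results across laboratories, whereas it is clear that the planned observations cannot establish ATP shortage. Before outlining the chapter, repeat the oligomycin experiment with a scavenger such as MitoTEMPO, including scavenger alone, and measure ATP under the same conditions. Restored spikes with maintained ATP would direct next term toward redox regulation. A search for an ATP-limited step is justified only if ATP actually falls.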